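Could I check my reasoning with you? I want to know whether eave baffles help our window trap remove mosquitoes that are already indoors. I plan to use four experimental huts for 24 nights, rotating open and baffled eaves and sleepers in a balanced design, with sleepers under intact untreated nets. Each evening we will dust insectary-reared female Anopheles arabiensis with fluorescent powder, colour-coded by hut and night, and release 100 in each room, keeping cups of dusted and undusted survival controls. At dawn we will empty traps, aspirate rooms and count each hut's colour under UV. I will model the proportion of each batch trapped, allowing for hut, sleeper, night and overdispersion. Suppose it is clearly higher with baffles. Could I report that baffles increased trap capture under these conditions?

The main thing to establish is whether a larger catch could arise without a greater chance of trapping a mosquito that is already indoors. With wild mosquitoes it could, since baffles may change how many enter. You release a known number inside and count only that batch's colour, so entry cannot alter your denominator. Coding by hut and night also keeps strays and earlier survivors out of the count.

Mosquitoes will probably escape through the open eaves, leaving fewer to be recovered there. That does not bias your comparison, because blocking this exit and diverting them towards the window is how baffles should help. Dividing by the number recaptured could mislead, but you are using the whole batch. For the same reason, mosquitoes missed during aspiration do not affect your outcome.

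Powder could impair survival or flight. Your cups check survival, and although they say little about behaviour, both treatments receive the same dusting, so it is unlikely to create a clear advantage for baffles. Intact untreated nets keep a host cue present while largely preventing feeding and avoiding insecticidal irritation. Baffles might also change airflow or light near the window, but that would be part of their effect. Differences among huts, sleepers and nights are covered by your rotation and model, and allowing for overdispersion accounts for mosquitoes in a batch behaving alike.

Insectary females may leave huts differently from wild ones, and higher capture need not mean fewer bites. Those points would matter for a claim about household protection, but your wording does not make one.

I would go ahead as planned. If the proportion is clearly higher, I am confident you can report that baffles increased overnight window trap capture of insectary-reared female Anopheles arabiensis released indoors under these conditions. The risk of that conclusion misleading anyone is low.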